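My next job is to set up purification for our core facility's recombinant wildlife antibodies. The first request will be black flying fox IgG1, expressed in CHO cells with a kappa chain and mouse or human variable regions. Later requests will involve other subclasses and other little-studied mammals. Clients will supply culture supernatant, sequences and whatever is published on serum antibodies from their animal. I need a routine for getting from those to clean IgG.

Ordinarily I would look up the species and use whichever resin suits its serum. The flaw is that a serum preference can exclude a resin that works well for one recombinant antibody. Serum IgG in the flying fox family can favour protein G, while recombinant black flying fox IgG1 purifies on both A and G, presumably through the contact residues it largely shares with human IgG1. Serum may contain other subclasses that favour G, or IgG1 may lean towards G and still bind A well enough.

The first request goes on protein A, whose product binds antigen at least as well in ELISA. I'll clarify the supernatant, load it and keep the flow-through, since equally good antibody does not imply equally much. The wash is 25 mM Tris, 25 mM NaCl, pH 7.4. The eluent is 100 mM sodium acetate, 150 mM NaCl, pH 3.0, which I'll check on the meter because acetate has little buffering power there. After neutralising, I expect reducing-gel bands around 50 and 25 kDa and a size-exclusion peak in the human IgG1 position.

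If someone switches that IgG1 to a lambda chain, native bat variable regions or another host, I'll still start on A, but inspect the flow-through before going larger.

For a new subclass or species, I'll first align the construct's own Fc with human IgG1. The resin with largely conserved contacts becomes my first candidate. Next I'll put equal volumes of supernatant on small A and G columns, both below capacity, eluting G with 100 mM glycine, pH 2.7. I'll compare heavy chain across load, flow-through and eluate, then compare antigen binding at matched amounts of intact IgG. Recovery overrules the alignment, and substantial antibody that passes A but is held by G means choosing G.

The routine will specify protein A for the first request and a two-column pilot for every unfamiliar Fc.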